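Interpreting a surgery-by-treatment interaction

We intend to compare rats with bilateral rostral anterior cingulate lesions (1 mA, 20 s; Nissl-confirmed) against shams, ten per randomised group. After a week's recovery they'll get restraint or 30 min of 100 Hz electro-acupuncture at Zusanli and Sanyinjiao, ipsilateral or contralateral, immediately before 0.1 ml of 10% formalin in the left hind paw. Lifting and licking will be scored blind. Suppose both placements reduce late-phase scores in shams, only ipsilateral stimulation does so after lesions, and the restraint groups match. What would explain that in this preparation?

Let's trace the two routes. Ipsilateral stimulation enters the same lumbar segments, on the same side, as the formalin input, so it can inhibit transmission locally. Contralateral stimulation has much less direct access and should depend more on a loop through the brain and back down.

Could always injecting the left paw mislead us? Ipsilateral does always mean the left leg here, but we would need the two legs to use substantially different analgesic circuits regardless of where the injury is. With bilateral lesions and both placements working in shams, that is far less likely than the known segmental arrangement.

Could the lesion simply impair lifting and licking? Matching restraint groups argue against that, and the surviving ipsilateral effect shows that we can still detect analgesia. Electrolytic lesions do also destroy passing fibres, so we should attribute the effect to the region rather than specifically to its neurons.

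Provided the interaction itself holds, we would conclude that contralateral electro-acupuncture requires the rostral anterior cingulate region, probably to recruit descending inhibition through the periaqueductal grey and rostral ventromedial medulla. Ipsilateral stimulation still works because segmental inhibition, possibly with brainstem support, is sufficient without it. The descending pathway remains our inference, since the lesion does not test it directly.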